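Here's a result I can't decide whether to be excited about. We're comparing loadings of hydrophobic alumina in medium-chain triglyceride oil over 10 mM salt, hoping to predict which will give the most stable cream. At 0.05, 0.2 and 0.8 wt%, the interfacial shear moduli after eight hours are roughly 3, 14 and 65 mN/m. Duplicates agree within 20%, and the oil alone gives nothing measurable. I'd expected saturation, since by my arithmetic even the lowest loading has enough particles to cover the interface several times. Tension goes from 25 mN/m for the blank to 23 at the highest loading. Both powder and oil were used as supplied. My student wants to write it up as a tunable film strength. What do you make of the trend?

I'd hold off on "tunable film strength". The trend is real, but a modulus almost proportional to loading suggests that aggregates are settling out of the oil into an ever thicker layer, which needn't saturate. The small tension change can't distinguish that from a monolayer.

I'd check three explanations, likeliest first:

1. For settling, halve the oil depth at 0.2 wt%. If the modulus falls substantially, it depends on the total powder above the interface. Sonicate, remove coarse aggregates and dose per unit area.
2. Adsorption may be unfinished, since aggregates diffuse slowly and cover less area than primary particles. See whether your existing curves are still rising at eight hours, and run the lowest loading for 24 hours or more.
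3. The powder may release its hydrophobic treatment, or pick up fatty acids from the oil, and your blank tests neither. Measure the tension and modulus with particle-free supernatant from 0.8 wt%, then repeat one loading with washed powder and oil passed through activated alumina.

Meanwhile, make the three creams and follow droplet size and oil release for a few weeks at room temperature and 40 °C. Homogenization creates thousands of times more interface, so your particle excess may disappear. The highest loading may well win simply through better coverage or oil thickening.

If the stiffness differences plateau and survive both purification and replacing the upper phase with clean oil, your student has a case.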